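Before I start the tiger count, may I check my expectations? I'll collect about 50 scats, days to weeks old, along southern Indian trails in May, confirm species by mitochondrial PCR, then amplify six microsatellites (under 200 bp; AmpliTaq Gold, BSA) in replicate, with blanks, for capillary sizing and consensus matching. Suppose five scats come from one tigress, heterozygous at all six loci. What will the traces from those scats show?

Let's begin with what reaches each tube. With good DNA, we would see the same two allele peaks at all six loci in all five scats, each with its usual stutter. But we are relying on a few shed gut cells that have spent days to weeks in May heat, sunlight and perhaps pre-monsoon showers. A positive species test offers limited reassurance, because each cell carries hundreds or more mitochondrial genomes and only one copy of each nuclear allele.

Could we have so little template that one allele gets missed? As a rough illustration, if a reaction receives an average of one amplifiable copy of each allele, each is absent 37% of the time. We then get both alleles in about 40% of reactions, only one in 47%, and neither in the rest. At five copies each, sampling dropout falls to about 1%. Weathered scats can easily span that range. Short amplicons, hot-start enzyme and BSA help, but cannot supply a missing molecule, and our blanks will stay clean regardless.

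Across loci, the effect adds up. Even at 10% dropout per locus, only about half of single-pass six-locus profiles would be correct. We may also see an occasional false allele when polymerase slips in an early cycle, although that should be less common and seldom repeat.

So we should expect her five scats to give inconsistent traces. Fresh ones will mostly show both alleles, while older ones will show unbalanced pairs, single peaks that switch between replicates, and outright failures. Read literally, these could turn one tigress into several tigers. Our consensus should recover her genotype from the better scats if we require each allele at least twice and repeat apparent homozygotes up to about seven times in weak extracts. We should discard persistently poor samples and avoid counting a new animal from mismatches that dropout alone could explain.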